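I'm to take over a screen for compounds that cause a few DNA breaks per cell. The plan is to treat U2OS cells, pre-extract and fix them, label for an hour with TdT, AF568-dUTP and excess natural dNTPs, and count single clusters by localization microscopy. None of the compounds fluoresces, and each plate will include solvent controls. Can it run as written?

The obvious fear in a screen is that glowing compounds will give false hits, but these aren't fluorescent.

I'm less comfortable that the reporter must share its route into the product with something more abundant. When room is limited, an extra occupant displaces the one that matters. That is probably why several enzymes tethered to a yeast fat droplet can yield less than the best one tethered alone.

My limited room is the tail that TdT builds at each end within the hour. Natural nucleotides probably fill it much faster than the bulky dye can, leaving some breaks invisible. With only a few to find, I could dismiss a damaging compound as harmless, and the solvent controls wouldn't warn me.

I'll rewrite the labelling so that the dye dominates, with 50 µM dye-dUTP and 10 µM total dNTPs, for about 12 hours at 37 °C in a dark, humidified chamber. Before screening, I'll try several dNTP levels and times on cells given one dose of neocarzinostatin, and pick conditions where background-subtracted counts flatten out and the no-TdT control remains low.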